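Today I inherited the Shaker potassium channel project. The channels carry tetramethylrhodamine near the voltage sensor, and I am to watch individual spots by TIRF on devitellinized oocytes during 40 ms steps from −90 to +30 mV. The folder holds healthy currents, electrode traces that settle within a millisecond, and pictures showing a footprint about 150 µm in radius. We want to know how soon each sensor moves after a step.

A quick latency histogram would credit the sensor with time actually spent charging the footprint. Naked membrane seals to glass, and my electrodes cannot see the lag behind that seal.

I can estimate it as τ ≈ ρCa²/(6h). Taking resistivity ρ as 0.8 Ω·m, capacitance C as 0.01 F/m² and radius a as 150 µm, a gap h of 5 nm gives 6 ms, whereas 50 nm gives 0.6 ms. Folds will lengthen both. So I need height, filled with saline, inside the roughly 100 nm that TIRF illuminates. BSA would cut adhesion while barely lifting the cell. Long-chain polyethylenimine (PEI) makes a conducting cushion, even though its charge makes me think of glue.

My preparation will go like this.

1. I will clean coverslips in piranha, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. That needs training, protective gear and the hood, with no organics nearby and the vessel never sealed.
2. After copious rinsing, I will store them underwater. Just before use, I will dry one with nitrogen and seat a cured silicone chamber on it.
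3. My saline will be 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, near pH 7.4.
4. The chamber gets 30 minutes of PEI (molecular weight about 750,000) in that saline at about 8.6 mg/mL, taking the nominal 200 mM to mean monomer units.
5. I will rinse extensively with saline and leave the chamber full, then shrink an oocyte hypertonically, peel it and lower it in.

Before collecting latencies, I will record di-8-ANEPPS responses from undersides on PEI and on plain glass. Unless charging beats my fastest transition severalfold, I must adjust the coating or shrink the footprint. Spots must also stay visible and average to the macroscopic signal. Neither cushion thickness nor submillisecond control is established, so the quickest components need confirming by cut-open voltage-clamp fluorimetry.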